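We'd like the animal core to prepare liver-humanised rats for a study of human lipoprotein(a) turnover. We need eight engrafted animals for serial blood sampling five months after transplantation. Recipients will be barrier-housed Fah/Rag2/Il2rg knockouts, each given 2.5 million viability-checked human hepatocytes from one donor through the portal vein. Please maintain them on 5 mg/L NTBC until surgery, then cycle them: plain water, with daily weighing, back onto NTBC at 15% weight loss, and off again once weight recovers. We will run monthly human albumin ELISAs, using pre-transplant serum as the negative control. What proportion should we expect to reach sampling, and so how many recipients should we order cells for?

The number reaching five months depends heavily on surviving the first NTBC withdrawals. A dose of 2.5 million hepatocytes is a very small fraction of a rat liver, and only some will engraft, so the graft initially offers almost no metabolic support. The immune knockouts address lymphocyte rejection, barrier housing limits infection, and viability testing guards against a dead preparation. None protects the host liver when NTBC is removed.

The weak point is using 15% weight loss to trigger rescue. That is a mouse-style cycling rule, and Fah-deficient rats can develop severe acute liver injury and fibrosis off the drug. In a young rat that should be gaining weight, even a plateau signals illness, and a 15% fall may come after the damage is irreversible. NTBC prevents further toxic metabolite production but cannot restore destroyed tissue. Daily weighing does not fix a threshold that is too late, and monthly albumin measurements only describe engraftment in the survivors.

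Because every recipient would face the same rule, the risk is losing most of the cohort together. Ordering extra animals would not reliably cover that, and these facts do not support a survival percentage. Gentler cycling has its own cost, since weaker selection may leave too few human cells to produce measurable lipoprotein(a). The proportion you need is therefore the fraction both alive and usefully engrafted.

Hold the full order, reserve the donor lot, and start with about six recipients on short, fixed withdrawals agreed with the veterinarian, restarting NTBC on schedule or sooner for stalled growth or clinical signs. Follow survival, albumin and lipoprotein(a) to five months. If the pilot yields usable animals, size the main cohort from that fraction with a margin: three of six would suggest about twenty recipients for eight, though imprecisely. If the rats die or engraft poorly, revise the regimen before buying more cells.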